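## A second substrate can slow efflux

In cultured cells overexpressing an organic cation transporter, adding a second substrate outside can slow the loss of a preloaded probe. With sumatriptan outside, expect cells to retain about twice as much dobutamine within two minutes, even well below sumatriptan's uptake Km. Counterflow assays assume that a second substrate speeds release (trans-stimulation), which is the wrong direction here. An uptake assay shows no inhibition, as sumatriptan leaves dobutamine uptake intact and raises it at higher doses.

Your best bet is to measure efflux directly for your pair, and to treat a negative counterflow result as unresolved.

The likely reason for the retention is that sumatriptan inhibits export through the transporter. It may accumulate and block the inner face, or it may act at an outer or allosteric site. Reduced metabolism or inhibition of a native exporter could also explain the retention.

## Measuring your pair

A workable protocol is to preload with 1 µM probe for 60 minutes, wash twice with 37 °C buffer, and add buffer with or without 10 µM partner. Measure the remaining probe at 2, 5 and 10 minutes, and report treated-to-buffer ratios. Include time-zero and sub-minute samples to confirm equal loading and catch early loss.

Uptake interactions can be asymmetric, so swap the compounds' roles when testing them, starting with 2 µM probe and 20 µM partner. Calculate percent inhibition as 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Keep negative values, which indicate enhanced accumulation and make a pair worth testing for slowed efflux. Confirm enhancement across 0.3 to 50 µM of both compounds.

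If you plan to rely on counterflow or attribute retention to the transporter, preload expressing and empty-vector cells to similar levels, then measure probe in cells and buffer at 0 and 2 minutes, with and without partner. Slower release only in expressing cells indicates that the effect needs the transporter, if only for the partner's entry, while slowing in both points to another route.

Counterflow screens could miss substrates that inhibit efflux, and direct uptake of the candidate is the first alternative to try.

## How far it holds

The twofold effect holds for 1 µM dobutamine with 10 µM sumatriptan over 2 to 10 minutes in HEK293 cells overexpressing OCT1. Check before relying on it with other pairs, other transporters or native expression levels. Trans-stimulation remains the right reading when a partner speeds transporter-dependent release.

By default, measure efflux with and without the partner, include empty-vector cells, and test direct uptake before calling any compound a non-substrate.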